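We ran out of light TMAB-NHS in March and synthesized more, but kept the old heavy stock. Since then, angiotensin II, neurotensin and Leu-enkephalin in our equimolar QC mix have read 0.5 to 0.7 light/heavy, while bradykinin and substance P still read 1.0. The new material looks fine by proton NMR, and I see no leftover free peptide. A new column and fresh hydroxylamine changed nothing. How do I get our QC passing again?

You'll most likely need to repurify or remake the light reagent, because the pattern points to tyrosine iodination. All three failing peptides contain tyrosine, while bradykinin and substance P don't. Iodide left from a methyl iodide synthesis can oxidize to reactive iodine, which proton NMR won't show, and hydroxylamine doesn't reverse iodination.

Confirm this in an existing QC file by extracting the light-labeled masses plus 125.90 and 251.79 Da, divided by charge, over a wide window because the products usually elute later. Leu-enkephalin is the simplest place to start, and its heavy form should have no comparable partners. An extra light tag on tyrosine adds a similar 127.10 Da, so check the mass carefully. That ester is less likely given your fresh hydroxylamine, but if you find it, make sure the treatment actually runs at pH 9. If neither appears, label Leu-enkephalin with light reagent alone and inspect the new peaks.

You can try recrystallizing the NHS ester from dry solvent, but the more dependable fix is to exchange the precursor acid into its chloride form on anion-exchange resin, dry it thoroughly and redo the activation. Yellow or brown color suggests iodine, although white material can still fail.

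Accept the new batch when all five peptides meet your usual limits against the old heavy stock, with negligible side products. Impurities can also iodinate histidine and cyanylate cysteine (+25.00 Da), so add a cysteine peptide to the QC if you measure any. In data collected since March, exclude all tyrosine, histidine and cysteine peptides from quantification, including their unmodified forms, since their light/heavy ratios may be falsely low.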